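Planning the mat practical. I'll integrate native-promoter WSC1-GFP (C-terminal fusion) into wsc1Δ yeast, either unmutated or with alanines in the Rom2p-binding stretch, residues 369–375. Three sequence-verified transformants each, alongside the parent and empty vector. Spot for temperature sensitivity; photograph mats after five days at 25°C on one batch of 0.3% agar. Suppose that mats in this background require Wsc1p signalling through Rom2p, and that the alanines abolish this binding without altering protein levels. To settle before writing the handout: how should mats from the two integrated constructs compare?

The unmutated WSC1-GFP transformants should form mats like the parent's, spreading widely with a textured central hub and a smoother rim. The alanine transformants should resemble the empty-vector strain, with smaller, poorly patterned growth. Mats here need signalling through Rom2p, so a sensor that cannot bind it will fail to rescue the deletion even at normal protein levels.

The GFP sits only a few residues beyond the binding stretch, so could the tag itself cause the defect? It would have to cripple the unmutated fusion too, which is unlikely because Wsc1p generally tolerates C-terminal GFP. Both constructs also carry the same tag, and any impairment would be visible when the unmutated fusion is compared with the parent. A difference between the constructs can therefore be assigned to the alanines.

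The three transformants of each should agree. Wherever the deletion grows poorly at high temperature, the unmutated fusion should restore growth and the mutant probably will not. The handout can say that the unmutated construct rescues mat formation and the binding mutant does not.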